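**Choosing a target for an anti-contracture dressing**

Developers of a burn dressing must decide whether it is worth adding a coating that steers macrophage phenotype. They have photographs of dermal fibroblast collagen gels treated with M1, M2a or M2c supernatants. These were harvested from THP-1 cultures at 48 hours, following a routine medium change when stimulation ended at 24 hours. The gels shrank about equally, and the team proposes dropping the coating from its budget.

The decision should wait. Most M1 TNF-α, IL-1β and IL-18 probably left with the medium change, which can make different phenotypes look equivalent. Quantify the factors secreted during hours 0–24, then reconstruct each phenotype's profile from recombinant proteins. Leave out the polarising stimuli, since they can affect shrinkage directly. Accept a reconstruction only if returning those stimuli makes it act like the original early supernatant. Then judge the coating by whether the stimulus-free versions differ through 72 hours. Support for this approach is narrow, so repeat it with primary macrophages before committing funds.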